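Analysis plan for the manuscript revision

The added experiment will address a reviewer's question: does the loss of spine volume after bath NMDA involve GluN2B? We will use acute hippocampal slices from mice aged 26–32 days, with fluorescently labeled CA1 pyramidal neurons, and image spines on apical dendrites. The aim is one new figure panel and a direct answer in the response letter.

The primary comparison will be conantokin-G against vehicle. Conantokin-G competes for the glutamate site on GluN2B and suppresses shrinkage about as well as deleting the subunit. We will not rest the answer on the customary inhibitor, Ro 25-6981. In this preparation it leaves GluN2B-dependent shrinkage untouched even at 30 µM, which halves synaptic NMDA receptor current, so it would hand the reviewer a false negative.

Slices will receive 2 µM conantokin-G or vehicle, beginning 40 minutes ahead of recording and continuing through the final image. After baseline imaging, we will apply 20 µM NMDA for 3 minutes and revisit the same spines over one hour. Percentage loss will be 100 × (1 − final volume/baseline volume). We anticipate around 15% in controls and a few percent in treated slices.

Because the selectivity of conantokin-G is not fully characterized, a demand for definitive assignment will be met by conditionally deleting GluN2B in scattered CA1 neurons. For this revision, we will report suppression by conantokin-G as pharmacological evidence that GluN2B is involved.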